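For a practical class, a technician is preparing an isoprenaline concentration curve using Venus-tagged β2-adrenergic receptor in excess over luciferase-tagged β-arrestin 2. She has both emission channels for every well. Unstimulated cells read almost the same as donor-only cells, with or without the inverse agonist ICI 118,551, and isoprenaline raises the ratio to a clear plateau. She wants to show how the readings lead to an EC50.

Compare the baseline with donor-only cells first. The acceptor-to-donor emission ratio is approximately B = D + cF, where D is background, F is the recruited fraction of arrestin and c is a constant. Subtracting vehicle gives ΔB = c(F − F₀).

Excess constitutively active receptor can make the resting fraction F₀ large, squeezing this difference and requiring less receptor DNA. Here the baseline is essentially D and inverse agonist changes nothing, so F₀ is negligible and ΔB ≈ cF.

Keep the receptor excess, fit ΔB against log isoprenaline concentration, and take the half-maximal concentration as the EC50.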